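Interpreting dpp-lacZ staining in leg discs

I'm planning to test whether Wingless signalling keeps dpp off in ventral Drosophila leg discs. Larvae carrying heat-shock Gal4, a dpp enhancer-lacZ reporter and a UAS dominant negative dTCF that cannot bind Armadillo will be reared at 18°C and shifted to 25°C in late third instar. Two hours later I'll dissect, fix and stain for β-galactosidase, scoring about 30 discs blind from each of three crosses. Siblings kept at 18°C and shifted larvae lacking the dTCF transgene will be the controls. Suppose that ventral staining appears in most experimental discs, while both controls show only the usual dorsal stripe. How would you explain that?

Your controls show that ventral staining needs both the transgene and the shift, but neither would reveal a side effect of the induced protein. The obvious candidate is tissue damage, since regenerating discs can re-express dpp. However, that requires protein accumulation, injury, a regenerative response and then β-galactosidase synthesis. Regenerative growth takes roughly half a day or more, so it is very unlikely within two hours.

Could damage have started earlier? Heat-shock Gal4 is leaky, and 25°C is a mild shift that raises its activity without a true heat shock. Some dominant negative protein may therefore be present at 18°C, which would help explain such a quick response. But established damage sufficient to activate the reporter should also show in your unshifted siblings, and they look normal.

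I would read this as derepression. The truncated dTCF occupies its sites without recruiting Armadillo, blocking the Wingless signal that normally keeps this dpp enhancer off ventrally. The staining should lie mainly in the anterior ventral cells near the compartment boundary, where Hedgehog can activate dpp. The speed favours a fairly direct mechanism, although showing that dTCF acts on the enhancer itself would require mutating its binding sites.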